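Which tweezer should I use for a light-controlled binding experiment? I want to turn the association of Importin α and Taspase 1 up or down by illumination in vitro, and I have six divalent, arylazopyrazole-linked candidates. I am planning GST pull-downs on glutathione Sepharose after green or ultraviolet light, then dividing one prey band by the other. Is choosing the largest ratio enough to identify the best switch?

No, because both bands must first be valid measures of binding. Most of these tweezers adhere to glutathione Sepharose, and dividing two uninterpretable bands does not rescue them.

To see whether any pull-down is usable, incubate bait-free beads and prey with solvent or each isomer at assay concentration, then wash. Beads that stay yellow, or prey retention that depends on compound, disqualify the assay for that candidate. Protein aggregation does too. Keep the candidate itself in the running.

I would get the switching ratio from fluorescence anisotropy.

1. Make up a Cy5-labelled peptide covering the Taspase 1 loop at 50 nM in PBS, at 25 °C.
2. Find its uninhibited KD by adding Importin α until the curve plateaus, alongside solvent and free-dye controls.
3. Irradiate each tweezer at 520 nm for E or 365 nm for Z, and preincubate it at 20 µM with fresh peptide for a fixed time. People find at the bench that tweezers do not displace a tight complex once it has formed, so do not count on light to pull one apart.
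4. Add increasing Importin α from a stock matched in peptide and tweezer. Collect total intensity as well. Tweezers quench the peptide, which by itself is no evidence of competition.
5. Fit each curve to r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F). In this, S = F + x + KD, F is total peptide, x is total Importin α, and r0 and rmax are the free and saturated anisotropies.
6. Divide each apparent KD by the uninhibited value, then compare E with Z. Require saturation and examine confidence intervals, whatever R² says. Unresolved isomers count as tied.

The peptide may be easier to block than full-length protein, and it may miss isomer effects that need the whole protein. So take your strongest reproducible inhibitors, including those with tied isomers, and choose the switch by comparing E and Z on full-length Taspase 1 without resin.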